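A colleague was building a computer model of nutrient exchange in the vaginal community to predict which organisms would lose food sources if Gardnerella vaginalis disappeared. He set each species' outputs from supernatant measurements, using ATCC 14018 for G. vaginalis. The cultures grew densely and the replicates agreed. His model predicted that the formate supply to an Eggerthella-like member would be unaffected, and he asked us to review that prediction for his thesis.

Supernatant measurements come from the enzymes working in the particular strain cultured. In ATCC 14018, the type strain, a stop codon cuts the pyruvate formate-lyase gene short, and formate is undetectable. The model has extended that zero to the whole species, deleting a possible supply to a formate consumer. He should profile UPII 315-A, which shares the usual Gardnerella ability to secrete formate, verifying intact genes and blank-corrected output in triplicate at 48 hours. He should then rerun the removal across a range of yields, since culture values do not establish those in the host.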